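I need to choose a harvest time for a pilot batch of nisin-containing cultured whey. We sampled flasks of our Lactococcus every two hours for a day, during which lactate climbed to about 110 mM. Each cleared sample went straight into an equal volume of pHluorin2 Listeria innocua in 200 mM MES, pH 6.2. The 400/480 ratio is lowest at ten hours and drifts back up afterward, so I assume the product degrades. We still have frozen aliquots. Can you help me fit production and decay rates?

Remeasure the aliquots before fitting a decay term. Your flasks grew more acidic as lactate accumulated, and that combination can suppress fluorescence and remove both excitation peaks even with 200 mM MES. The late rebound could therefore occur with no loss of nisin, and the ten-hour minimum could mislead too.

Most importantly, bring every time point to pH 6.2 with NaOH, keeping final volumes equal. Repeat the 30-minute incubation alongside sterile whey medium, 10 µg/mL nisin, and neutralized producer and non-producer controls.

Read 520 nm emission at excitations of 400, 440 and 480 nm. Use a well only when 2 × F440 is less than F400 + F480, however normal its ratio looks. Check the pH of failures and redo them. This artifact has not been characterized across media, so also compare full spectra of one late sample before and after adjustment.

Convert valid ratios to percent intact with 100 × (R − Rnisin)/(Rmedium − Rnisin). Where the response saturates, dilute in medium at pH 6.2 to find the 50% point. Harvest when that titer peaks or levels off, and model decay only if the decline persists.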